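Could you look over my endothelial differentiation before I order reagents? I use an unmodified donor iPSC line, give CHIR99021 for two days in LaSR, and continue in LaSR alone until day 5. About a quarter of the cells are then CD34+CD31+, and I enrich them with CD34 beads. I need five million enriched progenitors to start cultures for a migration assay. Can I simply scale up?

Yes, you can. Base medium becomes a particular concern when doxycycline-driven ETV2 converts pluripotent cells directly. There, LaSR can give poor purity, and a dense monolayer in plain, insulin-free DMEM/F12 can do much better, although labs differ and anyone using that route should compare media on their own clone.

Your line is unmodified, and CHIR99021 takes it through mesoderm. LaSR suits that route, and a minority of progenitors followed by enrichment is an ordinary outcome. Keep your medium.

1. Calculate the harvest as the target divided by the product of positive fraction and bead recovery. If you recover half, you need 5 million/(0.25 × 0.5), or 40 million cells. Substitute your own recovery and add a margin.
2. Increase the culture area while preserving seeding density, medium depth, CHIR99021 dose and timing.
3. Enrich on day 5 as usual, checking CD34 and CD31 before and after the beads.
4. Expand in your usual endothelial medium, and confirm CD144 staining and acetylated LDL uptake before measuring migration.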